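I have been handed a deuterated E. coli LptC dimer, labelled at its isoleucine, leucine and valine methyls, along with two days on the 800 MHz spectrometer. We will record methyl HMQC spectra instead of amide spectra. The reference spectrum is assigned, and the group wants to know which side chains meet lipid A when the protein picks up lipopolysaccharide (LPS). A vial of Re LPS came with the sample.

Methyl detection buys me sensitivity, but it cannot reveal a site that stays empty. Re LPS is a rough form, and it may disperse so poorly that little reaches the protein, even in detergent. I will therefore start with purified smooth LPS. Its O-antigen helps keep lipid A dispersed in water without having to touch LptC.

My first point will be 0.1 mg/mL in matched, detergent-free buffer. Before every further addition, I will divide each methyl intensity by its reference value. Some proteins lose whole domains from the spectrum around 0.2–0.5 mg/mL, probably by attaching to slowly tumbling micelles, and that would not locate a site.

If intensities hold, I will go on to 0.8 mg/mL, or towards 2 mg/mL if movement is slight. I expect small shifts without a plateau, so I will not fit a Kd. I will look for affected methyls that cluster on the dimer, including between subunits.

Support for this choice is limited to one transport system and one serotype, so I should try our batch on an aliquot first.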